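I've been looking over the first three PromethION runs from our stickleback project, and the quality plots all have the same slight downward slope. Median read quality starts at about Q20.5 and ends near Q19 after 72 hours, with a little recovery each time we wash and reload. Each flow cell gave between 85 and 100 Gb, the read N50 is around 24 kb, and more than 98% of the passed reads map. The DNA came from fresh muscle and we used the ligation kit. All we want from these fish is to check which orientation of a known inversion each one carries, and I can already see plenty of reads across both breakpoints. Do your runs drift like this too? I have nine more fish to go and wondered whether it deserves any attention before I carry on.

That drift is normal, and I would carry on with the other nine fish unchanged. Quality commonly slips over 72 hours as the pores age and the running chemistry becomes depleted, which fits the recovery after reloading. Going from Q20.5 to Q19 only takes accuracy from about 99.1% to 98.7%, which won't affect your inversion calls.

You are also collecting far more data than you need, roughly 200× per fish. About 20× to 30× is ample, so you could barcode all nine with the native barcoding kit and run them on one or two flow cells. Balance the pool carefully and aim for 10 to 15 Gb each. Count reads supporting each orientation at both breakpoints, expecting roughly equal support in heterozygotes.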